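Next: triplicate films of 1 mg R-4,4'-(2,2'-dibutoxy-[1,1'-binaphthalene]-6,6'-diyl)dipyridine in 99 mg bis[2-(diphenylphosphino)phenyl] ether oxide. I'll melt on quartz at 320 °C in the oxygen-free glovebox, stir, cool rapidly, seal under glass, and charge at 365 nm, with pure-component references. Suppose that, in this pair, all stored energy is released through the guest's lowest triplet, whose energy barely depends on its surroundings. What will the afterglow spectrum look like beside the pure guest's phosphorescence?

I'll start from the emitting state. However slowly the stored energy reaches the guest's lowest triplet, the photon's energy is set by the transition from that triplet to the ground state. Storage therefore controls how long the film glows, while the guest controls its colour.

I do wonder whether the guest is still the same molecule after melting at 320 °C. That is hot for an organic compound, and the butoxy groups are the likeliest weak point. To change the spectrum, though, heating would have to destroy much of the guest or make a product that captures the energy and emits it efficiently. The aromatic frameworks and the phosphine oxide are robust, oxygen is excluded, and a brief melt followed by rapid cooling gives little time for ether cleavage. I'd expect at most minor degradation, and a separate emitting trap would conflict with the stated release route. Heating might also racemise some of the binaphthyl, but the enantiomers have identical ordinary emission spectra, so that matters only for circular polarisation.

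Then I think about the reference. Neat guest may phosphoresce weakly at room temperature and need cooling, which sharpens its vibronic bands, and packing can alter their relative heights. A substantially different colour would need a substantially different triplet energy, however, and that energy barely depends on the surroundings here. At 1 wt%, the guest in the film should also be mostly isolated, leaving little opportunity for aggregate emission.

I expect the afterglow spectrum to lie almost on top of the pure guest's phosphorescence once both are normalised, with essentially the same onset and band positions, probably in the green to yellow. There may be modest differences in broadening, but I expect no new host–guest band, and the shape should stay constant as the glow fades. I'd compare delayed spectra at the same temperature where possible, so that prompt fluorescence stays out of the reference.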